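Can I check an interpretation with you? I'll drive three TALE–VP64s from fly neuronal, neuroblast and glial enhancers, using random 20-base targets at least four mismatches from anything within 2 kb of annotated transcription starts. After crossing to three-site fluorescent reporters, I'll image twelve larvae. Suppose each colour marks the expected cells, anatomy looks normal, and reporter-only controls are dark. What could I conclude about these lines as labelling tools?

Let's draw the chain: the enhancer drives the TALE, the TALE binds its three sites, and the reporter lights up. Dark reporter-only controls tell us that fluorescence needs the driver, and the expected patterns tell us that the enhancers retain their specificity.

Could a TALE also activate endogenous genes? TALEs tolerate some mismatches, and our screen leaves out distant enhancers. But four mismatches in twenty generally weaken binding substantially, and a lone stray site usually activates much less than three sites beside a promoter. To spoil labelling, that activation would have to change cell identity, survival or shape. With expected patterns and normal anatomy, we have little reason to suspect it.

Could one TALE activate another's reporter? Unrelated twenty-base targets make that unlikely, and with the components together we'd see one colour systematically copying another's pattern. Some neuroblast colour in young progeny would simply fit protein persistence.

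So we can conclude that these lines work as cell-type-specific labelling tools at the larval stage examined, with no detectable reporter leak or obvious anatomical harm. We haven't shown that the transcriptome is untouched, but we don't need that claim to use them for labelling.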